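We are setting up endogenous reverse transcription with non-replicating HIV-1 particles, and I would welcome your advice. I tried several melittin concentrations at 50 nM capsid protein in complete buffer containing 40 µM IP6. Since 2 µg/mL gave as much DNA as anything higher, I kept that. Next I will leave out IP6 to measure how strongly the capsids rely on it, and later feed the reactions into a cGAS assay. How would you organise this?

A quick comparison at your present dose could badly understate the IP6 requirement. Under about 2.5 µg/mL, particles at your concentration may make late DNA without the supplement, even approaching the full yield. Because all your setup tubes contained IP6, they could not reveal this. Protection by incompletely removed membrane is the suggested cause, although the evidence is sparse and your cutoff may differ.

Repeat the series as pairs, with and without 40 µM IP6, at 1, 2.5, 5, 10 and 20 µg/mL melittin. Keep particles and buffer constant, add no-melittin and no-dNTP tubes, and quantify early and late products after 16 hours at 37°C.

For each pair, divide the late count with IP6 by the count without it, treating the answer as a minimum if the latter is at background. Adopt a dose where this ratio is high and has stopped climbing while the IP6 tube still yields well. Expect something around 10 µg/mL.

Finally, test that dose in your cGAS assay using naked DNA, since melittin above about 25 µg/mL can inhibit that stage.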